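Anyone extracting kelp might take it for granted that the solid thrown down by calcium chloride is alginate. In mild extracts, other substances come down too, so the weight overstates the yield. Only analysis of its sugars and ash shows what the solid contains.

Exercise physiologists likewise count drink that doesn't reappear as urine as water retained. Some leaves in stool, especially after concentrated milk drinks, so retention reads high unless stool is measured too.

Both totals include something absent from their labels, and replication only makes the inflated value more precise.

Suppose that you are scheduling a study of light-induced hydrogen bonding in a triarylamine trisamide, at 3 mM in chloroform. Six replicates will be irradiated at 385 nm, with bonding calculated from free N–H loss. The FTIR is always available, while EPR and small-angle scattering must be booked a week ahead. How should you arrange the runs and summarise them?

The lost absorbance is another mixed total, with oxidation in the place of the extra solids or the stool water. Six replicates could agree closely on an increase that is largely spurious. Unlike stool water, the extra part can't be measured and deducted here: a few percent of radical cations alters the spectra of several times as many molecules, probably through mixed-valence association. The irradiated mean is only an upper bound, so build the schedule around the other instruments.

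1. Irradiate when EPR and scattering can follow promptly, because radicals decay.
2. Measure each replicate just beforehand, and keep a dark partner with the same age and thermal history.
3. Log the bands at 3200 and 1566 cm⁻¹ as oxidised species.
4. Report "X% before, at most Y% afterwards, with R% radicals".
5. Claim assembly only if 3290 and 1655 cm⁻¹ grow beyond the dark partners and scattering agrees.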